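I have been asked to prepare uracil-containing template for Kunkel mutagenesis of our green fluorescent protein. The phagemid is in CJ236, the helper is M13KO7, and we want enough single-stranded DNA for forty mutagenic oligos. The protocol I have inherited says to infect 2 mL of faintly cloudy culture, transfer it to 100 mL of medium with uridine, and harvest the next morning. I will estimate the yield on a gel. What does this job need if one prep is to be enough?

The customary route trusts overnight growth to turn a few infected cells into plenty of template, but growth need not bring yield. With M13KO7 in DH12S, infection at OD600 0.05–0.1 gives several-fold less ssDNA than infection near 0.6, and dilution afterwards can wipe out the product, perhaps because the helper replicates too poorly to last through many divisions.

So my default is to grow all 100 mL, with uridine, to 0.6, add about 1.5 × 10¹¹ plaque-forming units (three per cell), select with kanamycin, and leave it undiluted overnight. I see no point in spending more helper than it takes to infect the cells.

CJ236 may not follow DH12S, and experience varies from lab to lab, so I need a pilot. I will infect pairs of 20 mL cultures at 0.1 and 0.6, at three helper per cell, and dilute some of each dense culture fiftyfold two hours later. Next morning I will precipitate equal volumes of supernatant, digest with proteinase K, and compare bands. A tie keeps the inherited protocol; otherwise, the winner gets the 100 mL flask.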